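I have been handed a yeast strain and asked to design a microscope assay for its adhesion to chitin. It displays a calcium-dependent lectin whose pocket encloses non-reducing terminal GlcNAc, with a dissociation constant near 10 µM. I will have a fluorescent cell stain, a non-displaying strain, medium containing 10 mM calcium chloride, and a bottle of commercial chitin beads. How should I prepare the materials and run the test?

Most people would first worry about starving the lectin of calcium, but this medium supplies plenty.

What concerns me more is that the binder sees only one spot on a large, aggregated molecule. Aggregation can keep such spots away from a probe, so the quantity of material says little about how much will bind. Huntingtin clumps can appear hollow with one antibody and solid with another, probably because the first one's site is less available in the core.

In my beads, each long chain has a single usable end, which may be buried. A cell held by weak bonds needs several at its contact patch. That is probably why merely washed beads can give no specific adhesion despite good display, and I would wrongly report an inactive strain.

I will therefore partially digest the beads, keeping an untreated portion for comparison. There is no established dose, so I will explore 0.1–1 mg/mL *Trichoderma viride* chitinase at pH 6 and 25 °C for 15, 60 and 240 minutes, then wash thoroughly to remove competing sugars. I will mix each strain 3:1 with each bead preparation, wash twice with ten-second settling steps, and score the fraction of cells attached in about ten fields. The final assay will use the lightest digestion that clearly distinguishes the strains and leaves the beads intact.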